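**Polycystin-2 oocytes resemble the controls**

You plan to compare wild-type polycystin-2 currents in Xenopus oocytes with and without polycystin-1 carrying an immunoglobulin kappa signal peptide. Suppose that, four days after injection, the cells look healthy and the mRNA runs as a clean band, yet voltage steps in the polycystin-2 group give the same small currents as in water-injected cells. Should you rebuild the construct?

**Likely cause.** You are recording too early. A dose that produces current on day 7 produces none that is detectable on days 3–5. The reason for this lag is unknown.

**Remedy.** Inject 90 ng of wild-type mRNA per oocyte, allow spares, and shake continuously for a week. Prepare water controls and a group co-injected 1:1 with mRNA for the dominant-negative pore mutant D643K. Record in buffered 100 mM NaCl without added calcium, holding at −50 mV and stepping from −100 to +100 mV for 400 ms in 20 mV increments.

**Confirmation.** Polycystin-2 current exceeds that of same-age water controls and is suppressed by D643K. Resistant current suggests leak or endogenous channels.

**Shortcut to avoid.** The gain-of-function mutant F604P conducts sooner but responds differently. Polycystin-1 cuts its inward current, whereas wild-type current roughly doubles. The mutation is the likely explanation, although the mutant is also given at a third of the dose.

**Action.** Keep the construct and record on day 7.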